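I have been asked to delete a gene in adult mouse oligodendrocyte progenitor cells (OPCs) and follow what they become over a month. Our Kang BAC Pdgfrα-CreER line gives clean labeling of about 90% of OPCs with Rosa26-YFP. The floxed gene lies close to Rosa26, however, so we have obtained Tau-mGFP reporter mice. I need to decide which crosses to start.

My instinct is to keep our driver, but its specificity may not survive a change of reporter. With Tau-mGFP, it can label the CNS so broadly that individual cells are lost, even after one tamoxifen dose. I will therefore trace with the weaker Rivers Pdgfrα-CreERT2 line, checking its provenance.

Since that warning rests on little evidence, I want to see my own sections. Before breeding cohorts, I will require resolvable cells in GFP and PDGFRα stains at days 7 and 30, alongside vehicle and Cre-negative controls.

Some OPCs will be green, and that fraction must match between genotypes. I will call PDGFRα-negative labeled cells myelinating if they have internodes and premyelinating otherwise.

Rivers recombines only about half of OPCs, which could hide a phenotype. I must measure deletion independently of GFP and confirm the outcome in Kang mice lacking Tau-mGFP. They will drink 0.2 mg/mL EdU from day 7 for about 24 days. Once I have verified that nearly all OPCs are labeled, I can compare EdU-positive, CC1-positive cell densities.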